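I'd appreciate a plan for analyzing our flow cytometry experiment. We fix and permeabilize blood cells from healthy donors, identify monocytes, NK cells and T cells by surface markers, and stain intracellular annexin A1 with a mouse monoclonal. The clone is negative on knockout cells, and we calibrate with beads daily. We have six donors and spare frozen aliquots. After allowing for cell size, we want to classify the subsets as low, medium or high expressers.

Antibody signal depends on how much epitope is accessible, and that can vary between cell types holding the same amount of protein. This applies in a cytometer just as under a microscope. Your knockout establishes specificity and your beads control the instrument, but neither confirms the order of the subsets. Masking by fixation or binding partners could recur in every donor, so your priority is an independent antibody.

1. Thaw aliquots from several donors and stain with your clone plus an antibody from another host, ideally against a distant epitope. Titrate each, compare with single-antibody tubes to detect competition, and repeat with the fluorophores exchanged.

2. Gate single cells using the surface markers. After compensation, subtract each subset's background from both signals to obtain A and B.

3. For events comfortably above background, find d = log2(A/median A) − log2(B/median B). Take medians across the pooled subsets in each tube, because centering each subset separately would erase the discrepancy. Display d by subset and forward scatter, with donor-level confidence intervals. One unit between subsets represents twofold disagreement. Inspect NK cells separately, as a minority can disappear within a strong overall correlation.

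4. Apply the same size adjustment to both signals, make your three categories with each, and cross-tabulate them. Accept a subset difference when both antibodies give its direction and disagree by much less than its size. This supports the order without demonstrating linearity.

5. Where they diverge, sort the subsets for mass spectrometry. Transcript counts help only indirectly, and you should not blend the signals or prefer the brighter clone.

These are sensible precautions built on sparse evidence, and your antibodies may well agree. Until you know, say that a subset stained less intensely with the named clone and that detection could account for it. Simple positive counts are less vulnerable, provided dim cells remain detectable.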